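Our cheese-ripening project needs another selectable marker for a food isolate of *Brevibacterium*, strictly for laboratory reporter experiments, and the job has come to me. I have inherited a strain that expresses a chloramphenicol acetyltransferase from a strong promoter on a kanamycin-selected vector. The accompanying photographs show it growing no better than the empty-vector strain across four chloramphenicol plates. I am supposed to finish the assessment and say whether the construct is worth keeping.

What do these photographs actually exclude? They cover four doses of chloramphenicol on agar, which is too little to condemn the gene. Enzymes of this kind can also inactivate thiamphenicol, and protection can differ between plates and liquid. I do not know whether either change will help this isolate, but both are cheaper to try than new cloning.

I will grow both strains with kanamycin, then test each of the two drugs on shared plates and in broth. Each gets its own series of 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, since I cannot borrow doses between analogues.

I am looking for concentrations that leave the control blank while the candidate grows. That stretch could be very short. If they both drop out at 10, I will fill in between 5 and 10.

Any promising dose must then yield new, PCR-confirmed transformants with nothing on the mock-transformation plate. My assessment will list four outcomes, one per drug and medium. Until then, the construct stays in the freezer.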